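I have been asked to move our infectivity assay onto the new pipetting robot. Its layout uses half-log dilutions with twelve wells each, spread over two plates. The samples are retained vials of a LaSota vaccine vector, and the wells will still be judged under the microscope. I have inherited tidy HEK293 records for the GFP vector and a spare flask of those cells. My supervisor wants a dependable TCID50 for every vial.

My first thought is to keep HEK293, but those records only tell me that the reporter is readable there. The vaccine could infect the same cells and leave just a few rounded ones, which I would call negative. In this layout each miss costs 0.5/12 log10, or about 9%, and the misses accumulate. Better pipetting would only make a low answer more repeatable. DF-1 is no refuge, since it may show no damage at all. I will start with adherent Vero, where infection tends to be obvious.

I will seed 15,000 cells per well in 100 µL of serum-free VP-SFM with glutamine. The next day, the robot will replace that with 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin. My mocks need the same trypsin, or I could mistake its effects for infection.

I will incubate at 37°C and look on days 4 and 7 for clustered round cells or monolayer disruption that the mocks lack. My positive control must be the vaccine, whose clusters may be smaller than the reporter's.

Then I calculate log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Here x is the log10 reciprocal of my last fully positive dilution, S totals the positive fractions from that dilution onward, inclusive, d is 0.5 and V is 0.1 mL.

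After scoring, I can check my eyes by adding 100 µL of Alamar blue diluted 1:10 in PBS. Four hours later I will take absorbance at 570 nm minus that at 600 nm. Infected wells read low, so my cutoff goes below every mock.

The support for Vero is limited and does not separate cell effects from medium effects. I will therefore run one vaccine stock on triplicate plates across cells and media, expecting variation of about 35%. I want early, clear damage, the highest titer and healthy mocks. Antigen expression will need its own assay.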